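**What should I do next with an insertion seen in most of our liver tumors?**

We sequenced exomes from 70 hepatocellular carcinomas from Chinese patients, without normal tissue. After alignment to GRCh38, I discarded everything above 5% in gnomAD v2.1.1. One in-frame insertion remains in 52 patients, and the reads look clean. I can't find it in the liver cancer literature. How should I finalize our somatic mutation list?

**Best answer:** Suspect an inherited polymorphism first. Older gnomAD releases lack some very common alleles altogether, and your filter lets those through. Check whether the insertion's frequency field is empty, because absence does not establish rarity.

Then redo the whole list, since upgrading can remove something like a quarter more coding variants, depending on the pipeline. Normalize your calls and reject those above 5% for matching ancestry in any of current gnomAD exomes, current gnomAD genomes, ExAC, 1000 Genomes or Chinese panels. Proving that a survivor is somatic still requires matched normal tissue.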